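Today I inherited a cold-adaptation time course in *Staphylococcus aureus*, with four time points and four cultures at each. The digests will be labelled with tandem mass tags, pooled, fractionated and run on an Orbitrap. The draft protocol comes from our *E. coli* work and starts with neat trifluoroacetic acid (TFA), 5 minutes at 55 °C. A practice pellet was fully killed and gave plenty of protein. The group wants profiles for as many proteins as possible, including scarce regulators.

Tags and fractions come after lysis, so they cannot restore anything that never reached the digest. With this species, that acid step may leave me around a third of the peptide identifications that bead-beating would give in a single run. Dead cells and a healthy protein reading would look the same either way. Pooling would give no warning either, since all sixteen channels would share the loss.

I will plan on bead-beating and settle the matter before spending labels.

1. I will divide one culture into six pellets of about 2 OD units.
2. Three get 50 µL of TFA for 5 minutes at 55 °C, followed by 450 µL of 2 M Tris base.
3. Three get 500 µL of 2% SDS and 10 minutes at 95 °C. I will beat these with 0.1 mm silica at 6.5 m/s, three times for 45 seconds with 90-second rests, then spin for 5 minutes at 10,000 × g.
4. From each SDS supernatant, I will bind 20 µg of protein to 150 µg of magnetic SP3 beads in 70% ethanol, washing three times with 80% ethanol and once with acetonitrile.
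5. I will reduce and alkylate all six, dilute the acid extracts, digest overnight at 37 °C with 1:50 trypsin, and desalt.
6. I will run them separately and unlabelled, at equal loads with identical settings, and search without match-between-runs. Pooled channels would share identifications and blur the comparison.
7. I will compare fully cleaved peptides, replicate variation and the share of protein-coding genes represented by two or more peptides.

TFA stays only if its depth is comparable. Little is known about how the deficit varies with strain or growth phase, so our chilled cultures need their own answer. Simply heating harder is risky, because more than 2 minutes at 85 °C hydrolyses proteins substantially. I will also verify inactivation separately for whichever preparation we choose.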